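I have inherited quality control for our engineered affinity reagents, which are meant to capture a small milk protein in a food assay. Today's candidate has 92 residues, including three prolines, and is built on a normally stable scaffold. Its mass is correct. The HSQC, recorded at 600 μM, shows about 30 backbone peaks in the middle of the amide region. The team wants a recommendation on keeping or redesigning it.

I should see 92 − 3 − 1 = 88 peaks, so where are the others? Some could overlap, but the engineered surface might also make folded molecules clump. Their cores would then tumble too slowly to detect, and I would be rejecting the design on the strength of its floppy loops. The mass tells me nothing about that.

My priority is another spectrum at around 20 μM, followed by CHAPS additions up to around 10 mM at the same pH and temperature. That is a thirtyfold dilution, so I will book long acquisitions and contour low. If dispersed peaks return and the count approaches 88, I will keep the candidate and use the mildest successful condition. A nearly full, sharp, persistently clustered set would favor redesign. The recipe has slender support, so I also want a size-exclusion trace.

Failure to capture the target in CHAPS would settle nothing, as detergent might obstruct binding. I will add a slight excess of unlabeled candidate to ¹⁵N-labeled milk protein without detergent and track peak heights and positions. The nonbinding parent scaffold will be my control.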